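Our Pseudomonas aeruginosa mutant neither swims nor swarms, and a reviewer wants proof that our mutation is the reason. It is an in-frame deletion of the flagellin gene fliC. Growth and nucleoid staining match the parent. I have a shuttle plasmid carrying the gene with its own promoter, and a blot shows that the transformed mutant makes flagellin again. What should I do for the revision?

Go ahead with plasmid complementation. Normal-looking protein levels can accompany failed rescue in this species' parB mutants, probably because partitioning needs finely balanced ParA and ParB. Those mutants call for repair of the native locus. Your deletion removes flagellin, which can routinely be supplied from a plasmid.

Compare the complemented mutant with the parent and mutant carrying empty vector, using replicate plates from one batch. Score swimming and swarming separately. If the fliC plasmid restores movement and the empty vector does not, you have the evidence the reviewer requested.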